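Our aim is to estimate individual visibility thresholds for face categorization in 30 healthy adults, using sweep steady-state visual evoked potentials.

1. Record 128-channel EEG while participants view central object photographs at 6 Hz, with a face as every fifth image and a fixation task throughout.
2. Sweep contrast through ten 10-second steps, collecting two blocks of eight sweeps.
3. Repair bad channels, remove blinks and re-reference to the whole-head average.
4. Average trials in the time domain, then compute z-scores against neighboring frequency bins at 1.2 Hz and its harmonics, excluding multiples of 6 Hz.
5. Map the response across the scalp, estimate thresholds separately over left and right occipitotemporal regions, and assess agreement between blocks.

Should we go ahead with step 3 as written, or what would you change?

An average reference subtracts the mean of all electrodes from each one, so my first concern is whether it could remove part of the face response. That would matter with a sparse montage concentrated over the back of the head. With 128 channels and a response expected to peak over occipitotemporal cortex, the mean should contain only a small share of it. Some inverted signal may appear at distant sites and look positive in an amplitude map, but that is unlikely to obscure the main peaks.

For the hemispheric comparison, I would be more uneasy with the alternatives. Mastoid electrodes lie close to the regions of interest and could subtract real face activity, while a single vertex reference would pass its own noise to every channel. One faulty electrode can also contaminate an average, but the outline repairs bad channels first, and dense coverage makes interpolating a few of them reasonable.

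Blinks have energy around 1.2 Hz, so I have considered whether they could imitate or bury a weak response near threshold. To create a narrow peak, they would need to recur in step with the faces. The fixation task gives little reason for that, and averaging in the time domain weakens irregular events. Their likelier effect is to raise the noise in neighbouring bins, lowering z-scores and pushing thresholds upward. Removing them, as step 3 does, addresses that risk.

The general visual response will also grow with contrast, and the reference will spread a little of it across channels. However, it falls at 6 Hz and its multiples, which are excluded, and re-referencing is a linear operation that cannot move it to the face frequencies. Each ten-second step holds exactly twelve face cycles and sixty image cycles, so both responses fall on exact frequency bins and leakage should be small. Any remaining noise large enough to destabilise individual thresholds should show up in the planned comparison between blocks.

I am confident that step 3 suits this recording and this aim, and I would go ahead with it as written.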